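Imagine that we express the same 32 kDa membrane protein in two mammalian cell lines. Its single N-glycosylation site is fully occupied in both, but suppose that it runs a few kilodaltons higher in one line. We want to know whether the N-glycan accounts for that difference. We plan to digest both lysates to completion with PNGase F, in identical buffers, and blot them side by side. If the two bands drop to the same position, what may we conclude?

We may draw the ordinary conclusion, that the N-glycans account for the visible difference.

Think about when deglycosylated bands do need extra care. Endo H leaves one GlcNAc on the protein, while PNGase F takes off everything and changes the attachment asparagine to aspartate. On the slim evidence of a Drosophila rhodopsin, a small membrane protein can end up slightly higher after the first treatment than after the second. The leftover sugar is the favoured explanation, with the change in charge also possible. So we are careful when comparing products of different enzymes, or when asking whether one last sugar is present.

Now look at our tubes. Both receive PNGase F. The same polypeptide loses its whole glycan and gains the same aspartate in each, so the treatment introduces no difference between them. And the gap we are explaining is one that our gel plainly resolves.

We therefore run each lysate with and without enzyme, as usual. If the gap disappears on digestion, we attribute it to different N-glycosylation in the two lines.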